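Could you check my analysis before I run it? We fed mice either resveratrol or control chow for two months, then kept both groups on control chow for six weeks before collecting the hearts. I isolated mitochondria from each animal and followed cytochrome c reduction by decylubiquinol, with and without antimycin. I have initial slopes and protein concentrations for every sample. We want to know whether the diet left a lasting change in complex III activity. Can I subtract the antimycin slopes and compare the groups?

Yes, ordinary subtraction suits this experiment. It becomes misleading when a redox-active compound is present in the cuvette and transfers electrons outside the enzyme. The antimycin-insensitive rate can then rise while the total holds steady, which looks like inhibition once you subtract. Resveratrol is cleared quickly, however, and your mice went six weeks without it, so it is not there to react with your substrates.

1. Check that each slope comes from the initial, linear part of its trace.
2. For each heart, calculate S = T − B, where T is the total rate and B is that sample's rate with antimycin.
3. Convert S to the amount of cytochrome c reduced per minute per milligram of protein.
4. Average the technical replicates so that each mouse contributes one value.
5. Plot those values and report the difference between diets with its confidence interval.

You can read a clear difference as a change in complex III activity per milligram of mitochondrial protein. This design needs no extra controls for resveratrol chemistry.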